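What can a filtered sample say about the candidates it excluded? When gut bacteria are captured with a sugar-binding protein, analysts often ignore species undetectable before capture. Rare species that truly bind are thereby lost, and binding appears to belong only to common ones.

Drug modellers likewise discard receptor models in which a test compound sits unconventionally. One of these may screen best, possibly because its pocket accommodates other drugs. Each rule builds an expectation into the selection, and the survivors duly support it.

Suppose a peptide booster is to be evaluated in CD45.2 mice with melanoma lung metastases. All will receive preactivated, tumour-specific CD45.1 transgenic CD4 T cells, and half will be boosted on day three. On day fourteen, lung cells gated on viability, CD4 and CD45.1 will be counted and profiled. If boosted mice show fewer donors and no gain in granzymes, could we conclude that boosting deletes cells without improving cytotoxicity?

The built-in expectation here is that descendants of CD4 cells display CD4. Those that do not are the counterparts of the rare binders and unconventional models. In this system they can be numerous within a week, and they have more granzyme and killing activity but less IFN-γ and TNF-α co-production. The gate therefore understates donor numbers and cytotoxicity while overstating polyfunctionality. Stronger stimulation may enlarge this subset, so a useful booster might be mistaken for a harmful one.

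To distinguish these readings, define donors as all live CD45.1-positive singlets, using tumour-bearing mice without a transfer to set the boundary. Then determine the CD4-negative fraction in unstimulated samples from each arm. Judge the booster on total donor counts and function, with both subsets reported alongside.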